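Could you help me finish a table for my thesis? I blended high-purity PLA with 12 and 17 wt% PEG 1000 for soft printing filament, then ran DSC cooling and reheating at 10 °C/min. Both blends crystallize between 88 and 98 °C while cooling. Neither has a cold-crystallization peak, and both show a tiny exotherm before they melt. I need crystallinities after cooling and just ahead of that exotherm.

Give each column its own crystal assignment. PEG allows α at these low temperatures, while your exotherm may come from α′ added invisibly during reheating. Using α′ throughout risks values nearly a third too high.

1. Integrate each run from the melt against the liquid heat capacity, giving H per gram of PLA.
2. For cooling, take Xα as the largest H/Δhα, where Δhα = 45.7 + 0.74T − 0.0011T² J/g (T in °C).
3. For reheating, report Xα + (H − XαΔhα)/(Δhα − 24.8).
4. Seek X-ray patterns at both stages, because these assignments are unconfirmed at your loadings.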